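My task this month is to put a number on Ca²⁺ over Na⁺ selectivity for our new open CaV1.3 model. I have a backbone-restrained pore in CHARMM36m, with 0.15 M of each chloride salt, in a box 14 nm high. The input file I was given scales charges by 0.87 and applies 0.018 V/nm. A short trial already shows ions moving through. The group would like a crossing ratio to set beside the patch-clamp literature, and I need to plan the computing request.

Simply extending this trial could give me a precise ratio that understates selectivity more than tenfold. Simulated CaV1 pores can favor Ca²⁺ by tens to one at 100 mV and hardly at all at 200 mV.

First I need the effective voltage, V = fELz. My scaling factor, field and box height give 0.87 × 0.018 × 14, or about 0.22 V, which is too high. A field of 0.008 V/nm gives about 97 mV. I will calculate conductance as Nq/(tV), using N crossings, time t and the unscaled charge q.

Next I will check that both ions and charged side chains are scaled, overlapping NBFIX corrections are removed, and the calcium radius gives a Ca–water oxygen distance of 0.242 nm. I will tune f against experimental conductance near 100 mV, adjust the field if f changes, and validate on other cations or mutants.

The main expense is staying at low voltage. I expect a few Ca²⁺ crossings per microsecond and perhaps one Na⁺ in ten microseconds, so I will request about 50 µs across replicates. Any faster, high-voltage runs get reported separately.

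Selectivity comes from two resident Ca²⁺ ions obstructing Na⁺, so at each voltage I will compare Na⁺ conductance and filter occupancy with and without calcium. I expect suppression by hundreds of times if the block holds. A straight single-salt current–voltage line would not test that.

I will report both counts and an exact 95% interval, which may span tenfold with so few Na⁺ events.

Finally, I will cross-check the barriers by free-energy calculation, including the incoming third ion to avoid inflating the Ca²⁺ barrier. I cannot treat exp(ΔΔG‡/RT) as a predicted count ratio, since it ignores the field and alternative routes.

The evidence for the collapse is narrow and its mechanism unsettled. I will claim neither higher selectivity at voltages below those I run nor a collapse in real channels.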